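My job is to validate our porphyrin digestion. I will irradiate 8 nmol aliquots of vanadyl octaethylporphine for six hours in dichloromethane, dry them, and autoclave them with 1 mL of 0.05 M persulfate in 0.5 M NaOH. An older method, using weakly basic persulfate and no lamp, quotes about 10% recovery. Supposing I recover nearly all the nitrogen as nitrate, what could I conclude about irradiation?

The comparison I am tempted to make uses another method's result as my untreated control. When two procedures differ in their routine ingredients as well as in one conspicuous step, that step tends to collect credit for the whole improvement.

Here the lamp is conspicuous, but the hydroxide differs too. I would end up claiming a tenfold benefit from irradiation, and committing us to six extra hours and more solvent nitrogen, without ever seeing what my reagent does alone.

In fact, this strongly alkaline persulfate converts nearly all the nitrogen of the dried standard with no irradiation. The older yield probably reflects a shortage of base rather than an insoluble pigment, though the mechanism is unproven. Full recovery would therefore show that my procedure works, and say nothing about needing the lamp.

I will split the stock, irradiate only half, and digest both halves with one batch of reagent for 55 minutes at 120°C, each with its own blanks. Both should give close to 32 nmol of nitrate after blank subtraction. If yields and δ15N agree, I will drop irradiation for the standard, keeping it for natural extracts until they pass the same test.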